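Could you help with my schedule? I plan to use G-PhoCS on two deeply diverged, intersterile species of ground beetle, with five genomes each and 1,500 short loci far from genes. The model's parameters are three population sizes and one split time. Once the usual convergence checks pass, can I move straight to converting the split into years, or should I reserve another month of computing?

Most people would ask about selection distorting the date, but choosing loci far from genes is the standard protection.

What caught my eye was building on a fit that is judged by its own stability. A sampler can look precise while visiting only one of several competing histories. In G-PhoCS, two-way migration above roughly one migrant per generation can give rates that change size and direction between runs, probably because nearly panmictic populations say little about which way lineages travelled.

That requires heavy exchange and migration rates to apportion it between. Your species are deeply separated, and your parameter list contains no migration rate, so there is no asymmetry to reverse.

You don't need the extra month. Finish your normal convergence checks, convert the split using your mutation rate and generation time, and report it with its credible interval and those assumptions.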